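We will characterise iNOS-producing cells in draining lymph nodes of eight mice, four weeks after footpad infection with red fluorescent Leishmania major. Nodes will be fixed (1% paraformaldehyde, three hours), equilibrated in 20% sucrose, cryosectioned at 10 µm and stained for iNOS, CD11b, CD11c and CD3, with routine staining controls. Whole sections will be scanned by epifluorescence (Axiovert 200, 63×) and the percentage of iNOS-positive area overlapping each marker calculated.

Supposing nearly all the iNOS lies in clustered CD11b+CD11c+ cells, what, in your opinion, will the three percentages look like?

Let's follow one iNOS-producing cell. At four weeks it is a large, probably monocyte-derived cell among similar neighbours, with iNOS inside and CD11b and CD11c on its folded surface. After excision, fixative reaches it over minutes to tens of minutes, too soon for it to lose much iNOS or change its markers. Mild fixation and sucrose should then deliver it to the cryostat with its position and epitopes largely preserved.

Now we cut 10 µm, roughly one cell thick, and collect light from the whole depth. A T cell lying above or below our cell can put CD3 on the same pixels as iNOS. For that to confuse the assignment, though, T cells would have to cover much of the iNOS area. Within a cluster, our cell mostly touches other myeloid cells, so false overlap is largely confined to the edges and the occasional infiltrating T cell.

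We might also worry that surface markers will miss a cytoplasmic enzyme. In a thin optical slice we could see rings around iNOS-filled centres, but widefield imaging projects the upper and lower membranes and their folds over the cytoplasm. This should trim the overlap without removing it, somewhat more for CD11c if its staining is dimmer.

So we should see two high percentages and one low one. As rough, threshold-dependent estimates, we would expect 80–95% of the iNOS area to overlap CD11b, 70–90% to overlap CD11c and about 5–15% to overlap CD3. They need not sum to 100%, because the same cells carry both myeloid markers. The small CD3 figure would reflect neighbouring T cells and would not be evidence that they make iNOS.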